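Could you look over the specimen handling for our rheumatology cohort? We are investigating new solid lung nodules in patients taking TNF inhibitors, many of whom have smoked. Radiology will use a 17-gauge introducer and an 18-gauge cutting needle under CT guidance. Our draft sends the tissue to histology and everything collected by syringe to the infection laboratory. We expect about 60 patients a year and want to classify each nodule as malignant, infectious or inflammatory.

A quick classification from those reports could label some cancers as inflammation or infection. Cores sometimes fail or sample only the reactive tissue beside a tumor. The aspirate may hold the missing malignant cells, so have part of it made into a cell block. Although less sensitive than cores alone, it may remove about half of their misses.

1. Agree on minimum volumes with pathology and microbiology. The best division is unknown.
2. Cut two or three cores, fix them in 10% formalin, and order organism stains, which reveal some infections that never grow.
3. Check the tip against the initial scan. Bleeding can make the nodule appear larger, and blood and necrosis hide tumor cells.
4. With the gun removed, connect a 10 mL syringe directly to the introducer and aspirate before withdrawing. In a stable patient, attempt this after unsuccessful coring too.
5. Keep the microbiology shares sterile and unfixed. Inoculate a mycobacterial/fungal bottle if the laboratory accepts that, and reserve material for tuberculosis PCR. Run both, adding an anaerobic bottle when bacterial infection is suspected.
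6. Put the remainder in formalin for paraffin embedding in every case. This is the essential change to your draft. You cannot wait for a benign core report, because by then the aspirate will have been used. The block can also support immunohistochemistry.
7. Classify a nodule as malignant if either specimen shows cancer. Keep investigating suspicious nodules whatever the cultures show, since tumors can be infected. Negative tests also leave roughly a third of infections unidentified.
8. Record each result separately and confirm diagnoses by surgery, repeat biopsy, microbiology or about two years of observation. Divide block-only cancers by all confirmed cancers, treating inadequate cancer specimens as misses.

That last check matters because support is retrospective, from a single center with on-site cytologists and frequent tuberculosis. Monitor for pneumothorax and hemoptysis as usual, since any added risk from aspiration is unmeasured.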